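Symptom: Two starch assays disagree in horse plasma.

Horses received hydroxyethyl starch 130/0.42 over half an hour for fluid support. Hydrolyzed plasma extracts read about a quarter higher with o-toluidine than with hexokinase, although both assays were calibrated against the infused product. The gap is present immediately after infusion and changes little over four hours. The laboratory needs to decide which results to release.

Likely cause: Circulating starch becomes more substituted, mostly before infusion ends. Hexokinase misses substituted glucose, so an immediate, persistent o-toluidine excess of roughly 15–30% is plausible without any calibration fault.

Action: Release the o-toluidine concentrations, including the peak. Never rescale the assays using the first sample. Add infusate to ice-cold blank plasma, process immediately, and run both assays. Agreement there supports a real change in the circulating polymer.

Limit: That range reflects sparse pig evidence. Establish the equine gap by assaying each time point both ways.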